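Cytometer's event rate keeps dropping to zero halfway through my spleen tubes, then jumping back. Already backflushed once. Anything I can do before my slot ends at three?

That's most likely spleen clumps settling and briefly blocking the probe, so backflushing alone won't cure it.

1. Check that the sheath is full, the waste has room and, on a pressurized system, the tube is uncracked and sealing.
2. Run 10% bleach, or the approved cleaner, on high for five minutes, then water for five.
3. Meanwhile, filter samples through 35 to 40 µm mesh and dilute to about 5 million cells per mL in buffer with 2 mM EDTA. Vortex just before loading.
4. Run beads for two minutes. If they drop out too, purge air from the sheath filter, prime twice and call the core staff if it persists.

Run priority tubes first, and gate out interruptions using the time plot. If time runs out, fix the rest in 1 to 2% formaldehyde for 20 minutes, wash and refrigerate in the dark until tomorrow.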